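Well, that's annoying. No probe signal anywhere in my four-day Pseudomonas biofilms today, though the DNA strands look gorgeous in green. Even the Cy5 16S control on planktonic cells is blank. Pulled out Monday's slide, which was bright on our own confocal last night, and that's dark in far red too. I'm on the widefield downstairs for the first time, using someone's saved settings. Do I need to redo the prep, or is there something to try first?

Don't redo the prep. Monday's slide was bright last night, so the widefield's far-red setup is almost certainly responsible.

Using that slide, check that the saved settings select a Cy5 cube (roughly 640 nm excitation, 670 to 700 nm emission) and that the red LED is on. Send all the light to the camera, since Cy5 is barely visible by eye, then try a one-second exposure with autoscaling.

Look for red light on a piece of paper at the stage. If there's none, suspect the source, shutter or cube. If it's there, check the emission filter, camera port and any infrared-blocking filter.

Still blank? Ask whether that microscope can do Cy5 at all, and keep today's slides dark at 4°C until you can use your confocal.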